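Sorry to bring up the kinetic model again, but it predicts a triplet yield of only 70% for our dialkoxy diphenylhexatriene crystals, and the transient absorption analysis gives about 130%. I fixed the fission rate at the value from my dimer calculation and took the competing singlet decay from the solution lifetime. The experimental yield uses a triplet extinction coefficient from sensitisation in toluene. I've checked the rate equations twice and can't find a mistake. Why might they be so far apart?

Your equations are probably fine, and I'd suspect the calculated fission rate first. With simple competition, 70% means 35% of singlets split and 130% means 65%. That requires only a 3.5-fold faster rate, or less than twice the coupling, well within the error of a dimer calculation.

- Test the rate against the measured crystal singlet decay. Your model predicts a lifetime of 0.65 times the solution value, whereas 130% implies 0.35. Check that you summed over all neighbours, then let the rate float in the fit.
- The toluene extinction coefficient may not transfer, because crystal bands shift and aligned molecules make absorption strongly dependent on polarisation. Rotate the probe polarisation, compare band shapes and, if possible, cross-check the yield against ground-state bleach.
- The solution lifetime may overstate competing decay, since packing restricts twisting and isomerisation. A lifetime measured dilute in a rigid polymer is a better estimate.

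Start with the singlet decay and triplet rise already in your data, using the lowest fluence. If there is delayed fluorescence, include triplet-pair recombination and separation before interpreting those lifetimes, as fission in diphenylhexatrienes is often reversible.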